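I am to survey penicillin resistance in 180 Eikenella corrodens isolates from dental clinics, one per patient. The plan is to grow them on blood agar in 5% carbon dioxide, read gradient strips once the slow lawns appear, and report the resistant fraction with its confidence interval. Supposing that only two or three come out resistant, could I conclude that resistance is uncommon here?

Repeat sampling of one strain from one mouth is the obvious worry, but each patient contributes only once.

What bothers me is that the conclusion would rest on negative calls from a convenient substitute for the reference method. If a substitute leans towards negative, testing more samples just tightens the interval around the wrong number. Here the negatives are my susceptible isolates, and any resistant ones hidden among them would make penicillin look more dependable than it is.

I have a specific reason to wonder. In fastidious anaerobes and anaerobically grown Capnocytophaga, strips can read penicillin minimum inhibitory concentrations (MICs) too low, so their resistance rates are probably underestimates. Nobody knows why, which leaves me unable to say whether Eikenella, another demanding grower, shares the problem.

For now I could conclude only that few isolates were resistant by strip. Before saying more, I will retest the susceptible ones by a reference dilution method suited to Eikenella, using doubling dilutions, control strains and the same breakpoint. If the strips are sound, almost none should change category. Either way, I will report the reference rate.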